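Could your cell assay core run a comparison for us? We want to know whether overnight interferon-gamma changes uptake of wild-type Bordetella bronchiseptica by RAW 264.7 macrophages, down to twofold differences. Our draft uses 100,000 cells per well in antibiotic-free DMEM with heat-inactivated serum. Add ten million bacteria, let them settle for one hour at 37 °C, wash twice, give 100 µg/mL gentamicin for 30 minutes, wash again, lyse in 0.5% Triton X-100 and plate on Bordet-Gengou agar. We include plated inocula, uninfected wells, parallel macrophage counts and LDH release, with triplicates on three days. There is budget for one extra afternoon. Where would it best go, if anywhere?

Every colony will be read as an internalized bacterium, yet each well receives ten million bacteria that adhere well to cells and plastic. Two washes will leave many behind, so the result rests on gentamicin. B. bronchiseptica is only moderately susceptible to it, and 30 minutes is a short exposure. For illustration, if 1% of the inoculum remains and 1% of that survives, you get a thousand extracellular colonies per well. With uptake limited by an hour of passive settling, that could rival the true signal and flatten a twofold difference. Neither plated inocula nor uninfected wells would expose it.

The bacteria also act on the macrophages. Wild-type strains can kill them rapidly through type III secretion, a real risk at 100 bacteria per cell, and damaged cells detach or admit gentamicin. Interferon could alter that damage as well as cell number. Your LDH measurements and parallel counts will reveal these effects, however, so they need no separate afternoon. Heat inactivation removes complement killing, and brief Triton exposure is generally tolerated by this organism and is common to both arms.

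Simply lengthening the gentamicin step has a cost. It gives activated macrophages more time to kill what they have ingested, and the bacteria more time to damage them, moving the readout away from uptake. You want the shortest exposure that works.

I would spend the afternoon measuring that kill. Expose your strain, at the full inoculum in assay medium without macrophages, to 100 µg/mL gentamicin for 30 and 60 minutes and 300 µg/mL for 30 minutes, then wash out the drug and plate. Alongside, run a few infected wells from both arms, lysed before and after gentamicin. Multiply the surviving fraction by the pre-gentamicin count to estimate the extracellular background. If that is below about 5% of the lower protected count under your draft conditions, keep them. Otherwise adopt the shortest exposure that meets this limit, and if none does, switch to polymyxin B, held to the same limit, before running the comparison.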